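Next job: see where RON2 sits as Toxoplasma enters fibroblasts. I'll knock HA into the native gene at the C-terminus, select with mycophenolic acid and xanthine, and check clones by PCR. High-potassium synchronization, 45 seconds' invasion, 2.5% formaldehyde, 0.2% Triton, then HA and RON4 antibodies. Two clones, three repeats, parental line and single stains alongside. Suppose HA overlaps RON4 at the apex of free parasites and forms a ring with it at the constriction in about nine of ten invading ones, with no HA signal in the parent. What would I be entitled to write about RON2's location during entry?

I picture a parasite waiting in high potassium, its motility suppressed and RON2 stored in the rhoptry necks. After the buffer change it starts moving, discharges its rhoptries and enters over roughly half a minute. Could it have finished before fixation? Some will have, but starts are staggered, and a constriction identifies those caught partway. Formaldehyde takes a little time to stop them, which might shift the ring along the body but would hardly create one matching RON4.

Next I follow RON2 itself. Could the tag misdirect it, or be cleaved off and travel alone? Either would have to reproduce both the apical location and the junction ring in two clones, which is unlikely with native expression. The blank parent and single stains also address antibody cross-reaction and bleed-through.

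I could therefore write: "Endogenously tagged RON2-HA colocalizes with RON4 at the apex of extracellular parasites, consistent with the rhoptry necks, and at the moving junction in approximately 90% of invading parasites examined." That location stands at light-microscope resolution. Because Triton opens the membranes, I would leave aside which membrane holds RON2 and which way its C-terminus faces.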